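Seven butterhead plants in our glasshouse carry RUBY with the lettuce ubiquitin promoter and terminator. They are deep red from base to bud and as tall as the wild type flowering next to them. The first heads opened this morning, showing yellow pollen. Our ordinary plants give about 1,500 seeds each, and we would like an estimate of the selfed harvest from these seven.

The unbroken deep red is what matters, because with this cassette it warns of apparent male sterility, whatever the height or pollen color. Seed number is roughly functional ovules multiplied by the fraction fertilized. Poor pollen shrinks that fraction, leaving about 0–50 seeds per plant, so 7 × 1,500 becomes 0–350 in total.

Working pollen raises the fraction. Starting today, wipe the neighbors' pollen onto the stigmas, tag those heads, and harvest in two weeks, anticipating tens per plant. These estimates are provisional, so count filled seed. For larger harvests, use a weaker cassette.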